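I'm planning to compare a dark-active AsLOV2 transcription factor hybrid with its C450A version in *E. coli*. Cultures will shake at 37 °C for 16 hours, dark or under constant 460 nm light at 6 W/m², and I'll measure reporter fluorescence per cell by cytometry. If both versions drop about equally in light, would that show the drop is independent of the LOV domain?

**Best answer.** Many would worry that lit cultures simply contain fewer cells, but you're measuring per cell.

Look instead at your assumption that disabling something makes its contribution zero. A remnant, driven hard enough, can reproduce the effect. In reaching experiments, apparent gains in unconscious learning probably come from deliberate aiming that continues after people are told to stop. Your mutation is that instruction, and trusting it could cost you a real photoswitch.

C450A hybrids shrug off brief room light, but your 16 hours will turn them off, shaken or not. Equal drops therefore wouldn't establish independence. Run the insert-free factor under the same lamp, with a factor-free strain for background, and confirm that the liquid stays at 37 °C, since warmth also inactivates hybrids. If both hybrids then approach background while the insert-free factor stays high, attribute the drop to the domain.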